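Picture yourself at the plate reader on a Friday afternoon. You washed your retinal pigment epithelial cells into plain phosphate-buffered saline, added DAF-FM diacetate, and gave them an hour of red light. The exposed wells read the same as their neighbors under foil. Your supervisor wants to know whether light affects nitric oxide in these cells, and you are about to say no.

First ask what you fed them. Without fuel, this response can disappear. Supply pyruvate and you should expect a rise of around 15%. Supply succinate and the signal can drop by a fifth. Fuels are not interchangeable, so make 8 mM pyruvate your default. Keep the light unchanged, run buffers with and without it side by side, and calculate each percent change against that buffer's own covered wells. Our knowledge here extends to one cell line, one wavelength and one dye, so let that plate give your supervisor the answer.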